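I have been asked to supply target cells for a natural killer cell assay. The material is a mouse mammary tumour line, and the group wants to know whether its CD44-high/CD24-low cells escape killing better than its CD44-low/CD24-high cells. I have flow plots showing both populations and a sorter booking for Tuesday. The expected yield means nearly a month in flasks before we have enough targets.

My instinct is to protect stemness with mammosphere medium, but its reputation comes from suspension culture, where non-stem cells die off. On plastic, it lets transformed human mammary stem-like cells generate CD24-high epithelial progeny within a fortnight, while sorted non-stem cells perish. I could end up with one mixed target and no comparator.

My leading candidate is therefore DMEM:F12 (1:1) containing 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. It can keep both human fractions stable in attached culture for roughly a month.

Labs disagree about this, and mine are mouse cells, so I need a pilot. I will sort above 99.5% purity, give both fractions 14 days in each candidate medium, and choose on survival, markers and shape.

During expansion, I will split each according to its growth and stain for CD44/CD24 beside parental cells every week and on killing day. Spare cells will go into serial sphere assays, since these markers may not identify stem-like cells in this line.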